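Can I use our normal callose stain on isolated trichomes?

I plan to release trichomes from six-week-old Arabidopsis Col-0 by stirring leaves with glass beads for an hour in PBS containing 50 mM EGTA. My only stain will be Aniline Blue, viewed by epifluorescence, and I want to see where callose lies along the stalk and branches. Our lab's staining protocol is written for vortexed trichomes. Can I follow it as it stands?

Yes, you can. The release method matters when you stain for pectin with Toluidine Blue O. In that dye, most stirred trichomes remain pale after 5 minutes while most vortexed ones turn pinkish purple, and both are colored after about an hour. That is how they look down the microscope, without any formal scoring. Someone using that dye on your preparation should allow the hour and check another aliquot with Ruthenium Red before deciding that pectin had been lost.

Your only stain is Aniline Blue, which gives the same callose pattern in stirred and vortexed trichomes. You therefore have no reason to lengthen the incubation or add pectin controls, and the ordinary procedure applies.

1. Collect the trichomes after stirring and rinse them, removing the beads and as much leaf debris as you can. Debris can fluoresce and obscure the walls.
2. Set aside an aliquot in staining buffer without dye. Plant walls have some fluorescence of their own, and this control shows how much to expect.
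3. Stain the rest with Aniline Blue at the concentration and for the time in your lab's protocol, keeping the tubes out of the light.
4. Wash and mount as you normally would. Lower the coverslip gently so that you do not break the branches you want to examine.
5. View the slides with UV excitation and your usual Aniline Blue filter set. Use the same exposure for the stained sample and the control, and avoid saturating the brightest regions.
6. Photograph trichomes from several fields, focusing through each one because the stalk and branches lie in different planes. Record where the signal exceeds that of the control.

Follow your existing protocol unchanged, and read the dye-dependent fluorescence as the callose pattern, just as you would for vortexed trichomes.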